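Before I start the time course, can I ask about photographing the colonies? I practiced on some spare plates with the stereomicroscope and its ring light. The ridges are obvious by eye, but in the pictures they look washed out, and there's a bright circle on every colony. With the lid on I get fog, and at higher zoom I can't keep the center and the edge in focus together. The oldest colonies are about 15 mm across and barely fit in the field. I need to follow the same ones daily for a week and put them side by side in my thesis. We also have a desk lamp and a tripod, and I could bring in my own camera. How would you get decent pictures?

Turn off the ring light and use the desk lamp from one side, about 15 to 30 degrees above the agar. Ridges show up through their shadows, which the ring light fills in, and the bright circle is its reflection. Put the plate on matte black card and dim the room. If the shadows are harsh, soften the lamp with tracing paper or stand white card opposite.

I'd use your own camera on the tripod, pointing straight down, provided it focuses close enough. Frame about 30 mm to allow for growth. Start at ISO 100 and f/8 to f/11, adjust the shutter speed to preserve the highlights, and shoot RAW with a timer. Otherwise, use the microscope at its lowest zoom, with a 0.5x objective if available. For close-ups, take five to ten focus steps and combine them with focus stacking software.

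Remove the lid just for each shot, working on a wiped bench away from drafts. Keep trips out of the incubator short, and include spare plates in case of contamination.

Settle the setup on your largest practice colony, then fix the magnification, exposure and white balance, and tape everything in position. Mark each plate's base so that it always faces the same way, and shoot at the same time daily. Include a ruler at agar height for scale bars, and crop and adjust all thesis panels identically.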